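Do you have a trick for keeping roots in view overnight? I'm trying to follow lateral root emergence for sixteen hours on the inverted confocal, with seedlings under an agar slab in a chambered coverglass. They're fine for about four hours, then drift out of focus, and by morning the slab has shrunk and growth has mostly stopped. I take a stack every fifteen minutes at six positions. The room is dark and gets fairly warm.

Your slab is drying out, which would explain both the drift and the stalled growth, so the trick is to keep the chamber humid.

Cut a slab 4 to 5 mm thick from 1% agar in your usual half-strength MS, covering most of the chamber but leaving the shoots in air. Tuck wet tissue along the edges or fill spare wells with water, put the lid on and seal with Parafilm, leaving a small gap covered with micropore tape. Avoid free liquid under the slab, which lets roots float. Let everything settle on the stage for an hour before setting positions.

Aim for about 22 °C, as warmth speeds drying and temperature swings shift focus. Use hardware autofocus if available, and add 20 to 30 µm above and below each stack, since it tracks the glass rather than the root. A 20x dry objective avoids immersion water evaporating.

Give the shoots a small lamp on their usual day cycle, off during scans. If that's awkward, 0.5 to 1% sucrose helps sustain growth in darkness.

Try one night with an unscanned seedling alongside. If only the imaged roots stall, reduce laser power or image every 30 minutes. If the slab still shrinks, move to slow perfusion. Bending roots by rotating the plate 90° about 18 to 24 hours beforehand gives you predictably placed primordia.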